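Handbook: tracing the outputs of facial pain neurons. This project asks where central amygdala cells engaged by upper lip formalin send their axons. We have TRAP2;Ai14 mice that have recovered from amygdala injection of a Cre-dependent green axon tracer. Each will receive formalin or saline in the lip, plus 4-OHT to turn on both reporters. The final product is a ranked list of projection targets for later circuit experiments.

The ranking depends on which cell bodies get tagged. Dosing at peak Fos, about one hour, also captures neurons excited by restraint and puncture, and their axons look like all the others. Step 3 matters most.

1. Habituate mice for five days, and house them singly from three days before tagging until one day after, to limit unrelated activity. Avoid general anesthesia during tagging, since it activates the central amygdala.
2. Prepare fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Oil releases the drug differently and needs its own timing check.
3. Give 50 mg/kg intraperitoneally five hours after the lip injection, so an 8:30 mouse is dosed at 13:30. Saline alone can still raise labeling at two hours. By five, expect it near background, while formalin's effect continues.
4. On a new setup, first run formalin and saline at both delays, plus a 4-OHT-only group, because five hours rests on limited evidence and is not a proven optimum. Select the delay that brings saline near baseline and leaves formalin high, even if another tags more cells.
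5. Count red cell bodies by hemisphere and subdivision at matched rostrocaudal levels. Pooling can dilute the signal, which is strongest in the right capsular division after facial formalin.
6. Confirm that treatment leaves primary visual cortex labeling unchanged. Then divide each mouse's amygdala cell density by its visual cortex density to correct for individual background.
7. Verify that this ratio is higher with formalin than saline before ranking targets by green axon signal. Use mice as replicates, since sections from one animal are not independent.
8. Describe the map as favoring neurons active during the transition to sensitization. Cells active only during acute pain may be missed, and tracing them requires a shorter delay.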